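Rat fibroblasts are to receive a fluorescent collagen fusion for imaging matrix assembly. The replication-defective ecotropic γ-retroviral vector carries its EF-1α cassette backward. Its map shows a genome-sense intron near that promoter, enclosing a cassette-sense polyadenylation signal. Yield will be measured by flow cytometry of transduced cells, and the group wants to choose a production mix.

Most people would first add Nodamura virus B2, a familiar aid for backward cassettes. Following the RNA shows why that can cost yield here.

Each fluorescent fibroblast reports a genome that was transcribed, packaged and delivered. Ordinarily, a backward promoter makes RNA complementary to that genome, and the resulting duplex provokes a response that depresses production. B2 partly suppresses the response. In this plasmid, however, the backward transcript ends almost immediately, so little duplex forms. Splicing then removes the terminator from the genome, allowing expression in the fibroblasts.

B2's net effect is its rescue minus its cost. With almost nothing left to rescue, the cost dominates, so **the default mix should contain no B2**. It may hinder packaging by binding the genome, although that explanation is unproven and evidence for the loss is narrow.

The procedure follows from this reasoning.

1. Confirm that the insert lies 10–30 nucleotides after the EF-1α transcription start, with its signal trimmed so that it cannot terminate the genome.
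2. Choose a backbone without splice sites flanking the packaging signal, since these may compete with the intron's own.
3. Transfect only transfer, packaging and envelope plasmids.
4. Inspect the producers, which should barely fluoresce if termination works.
5. Use wells under 20% positive to calculate transducing units per mL as positive fraction × cells seeded ÷ mL of supernatant. Brightness matching an insert-free control indicates efficient splicing.
6. Judge any additive separately, in three or more paired preparations with DNA equalized using empty plasmid.

If yield disappoints, revisit the splice sites first. A move to VSV-G would add another suspect, because spliced particles could enter the producers and make full-length backward RNA again. In that case, test V-ATPase knockdown or 20 nM bafilomycin A1 for three hours before the next-day medium change. Neither that benefit nor the B2 penalty is established for VSV-G γ-retroviral vectors.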